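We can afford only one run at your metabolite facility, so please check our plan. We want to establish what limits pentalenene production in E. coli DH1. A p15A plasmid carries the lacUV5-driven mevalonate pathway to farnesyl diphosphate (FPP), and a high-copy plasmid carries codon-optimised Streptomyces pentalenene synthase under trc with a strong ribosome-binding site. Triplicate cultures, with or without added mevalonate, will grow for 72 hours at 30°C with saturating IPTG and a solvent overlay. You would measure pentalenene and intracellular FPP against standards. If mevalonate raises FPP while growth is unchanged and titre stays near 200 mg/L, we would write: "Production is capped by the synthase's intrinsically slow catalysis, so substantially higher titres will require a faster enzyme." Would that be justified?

The proposed sentence requires that precursor supply is not limiting, that the titre reflects what the cells make, and that the synthase is abundant and functional but turns over slowly.

The feeding experiment addresses the first requirement well. Measuring FPP shows whether mevalonate actually entered and was converted, and unchanged growth argues against toxicity cancelling a benefit. The overlay should limit evaporation, and 200 mg/L is far below its capacity for such a hydrophobic product. More FPP without more pentalenene would therefore reasonably place the limit at the synthase step.

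However, the capacity of that step is turnover multiplied by the amount of active enzyme, and nothing in the plan measures that amount. High copy number, trc, codon optimisation and a strong ribosome-binding site favour the production of polypeptide, but do not ensure that it folds or persists. With saturating IPTG they may promote aggregation, which growth at 30°C does not exclude. A burdensome plasmid could also be lost or silenced over 72 hours.

A rough calculation shows how much room this leaves. A titre of 200 mg/L is about 1 mM, which over 72 hours averages 4 nM per second. Even at an illustrative slow turnover of 0.1 per second, that needs only 40 nM enzyme, or about 1.5 mg/L for a protein of roughly 38 kDa. A successfully overexpressed protein could reach tens of milligrams per litre. Production over a shorter window would raise the requirement, but the result remains entirely compatible with only a small pool of working synthase.

That alternative predicts exactly the same rise in FPP, unchanged growth and flat titre. It also leads to a different remedy, since better folding or stability could raise production with no improvement in catalysis. The sentence would therefore not be justified.

The single run should keep the feeding comparison, with two additions. Save pellets during production and at harvest to quantify soluble and insoluble synthase, remembering that soluble protein is not necessarily active. Also include a mevalonate-fed arm designed to increase folded enzyme, such as a solubility fusion, since a titre that rises with soluble synthase would show that a faster enzyme is not the only route. On the feeding result alone, the authors should write: "Under these conditions, production is limited by pentalenene synthase activity rather than FPP supply."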